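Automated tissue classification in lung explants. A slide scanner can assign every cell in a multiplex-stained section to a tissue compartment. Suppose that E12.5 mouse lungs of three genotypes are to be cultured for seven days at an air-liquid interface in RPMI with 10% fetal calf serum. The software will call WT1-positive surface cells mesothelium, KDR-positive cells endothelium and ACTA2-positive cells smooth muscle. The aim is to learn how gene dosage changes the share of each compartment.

Each count arises when software converts antibody signal into a cell identity, so it depends on the marker labeling its usual cells. After a week in these cultures, WT1, ALDH1A2 and KDR do not show their in vivo patterns even in wild-type tissue, a mismatch that has been seen but not quantified. ACTA2, TAGLN, EMCN and POSTN stay close to normal.

Before training the classifier, grow several independent control explants for seven days. Process and stain them in one run with uncultured E14.5 lungs and uncultured lungs of about the explants' total age, adding EMCN and ALDH1A2 to the panel. Inspect the controls blind. Failure at E14.5 calls for staining repairs, while the same change in older lungs and explants suggests age. Retain only markers that label the expected structures in both cultured and uncultured tissue.

Is this certain to deliver all three compartments? No. Selection restores no staining and may leave no mesothelial marker. Classify vessels and muscle with the markers that pass, and unless mesothelium is reliably identifiable in controls, measure it in uncultured E14.5 lungs.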